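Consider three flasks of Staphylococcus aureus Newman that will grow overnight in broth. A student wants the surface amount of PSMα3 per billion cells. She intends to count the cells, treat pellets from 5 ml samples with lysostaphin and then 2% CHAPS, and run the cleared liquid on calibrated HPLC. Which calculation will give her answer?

The digestion before clearing is what matters here. HPLC gives a concentration C, so an extract of volume V contains CV, which equals peptide released minus peptide lost. In overnight Newman, her treatment makes CV smaller than an intact-cell wash does. Dividing by cell number cannot restore the missing amount, so the preparation must change.

She should vortex undigested pellets in 300 µl of 6 M guanidine hydrochloride for 10 minutes, centrifuge, and measure C in the supernatant. For N billion cells, she should report CV/N as extractable surface PSMα3.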